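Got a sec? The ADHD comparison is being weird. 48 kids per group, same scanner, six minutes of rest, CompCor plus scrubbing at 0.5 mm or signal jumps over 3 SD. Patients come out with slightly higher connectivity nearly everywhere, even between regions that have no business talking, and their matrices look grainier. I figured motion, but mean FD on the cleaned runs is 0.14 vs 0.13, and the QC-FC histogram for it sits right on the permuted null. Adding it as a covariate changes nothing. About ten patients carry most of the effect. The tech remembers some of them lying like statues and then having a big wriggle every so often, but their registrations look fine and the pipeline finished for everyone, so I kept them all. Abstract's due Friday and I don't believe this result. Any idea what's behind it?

My bet is that those ten have too little clean data left after scrubbing, with the aftermath of the wriggles still in it. Mean FD on cleaned runs only describes the surviving frames, so your group comparison, QC-FC and covariate could all miss this.

First, count retained volumes per child and plot that against mean connectivity, marking the ten. Rerun QC-FC against proportion retained, with its own permuted null (number scrubbed is equivalent for equal-length runs). Check within each group too, since data loss may track diagnosis. Then view the ten's denoised carpet plots alongside the original FD traces. I'd look for these, in order:

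- Too few frames would explain the graininess, especially once CompCor and filtering use up degrees of freedom. It also inflates connectivity if you use absolute or thresholded correlations. Test it by applying the ten patients' censoring masks to your stillest controls and rerunning the denoising. If the effect appears, data loss is enough to explain it.
- Wriggles and the accompanying breaths can disturb the whole brain's signal for ten seconds or more, pushing signed correlations up everywhere. Look for vertical bands after censored stretches. Censor one frame before and about ten seconds after big movements, and try global signal regression. If your 3 SD cutoff is computed per run, big jumps also loosen it, so use standardised DVARS at about 1.5.
- Filtering before scrubbing smears spikes into neighbouring frames, which shows up as ringing around the gaps. Interpolate over bad frames before filtering and exclude them from CompCor and the regression, or filter and censor in one model.

For Friday, fix the rules before looking at the group result again. Rerun with the wider censoring, require at least four clean minutes in both groups, and repeat with everyone trimmed to the same frame count. Redo QC-FC for mean FD and proportion retained, aiming for over 95% overlap with each null (a convention, so passing doesn't rule out bias), and check pre-scrubbing FD too. If proportion retained still fails, consider dropping the children with the least data one at a time, but change the denoising if that takes more than a few.

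Report exclusions per group and the overlaps before and after. If the difference vanishes, say so, noting that you may have lost the most hyperactive children. If it survives, including with global signal regression, call it preliminary. I wouldn't submit the current version.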